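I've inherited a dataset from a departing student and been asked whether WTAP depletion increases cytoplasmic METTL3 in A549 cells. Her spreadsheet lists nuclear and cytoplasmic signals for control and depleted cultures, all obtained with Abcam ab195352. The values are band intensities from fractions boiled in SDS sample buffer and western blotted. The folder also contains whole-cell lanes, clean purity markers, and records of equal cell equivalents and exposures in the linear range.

Does the antibody choice matter here? I know ab195352 misses cytoplasmic METTL3 when used for immunofluorescence. These numbers, though, come from denaturing blots, where it detects both pools. I can use them as they stand, with no replacement antibody.

The fractions are clean and loading is matched, so I'll subtract local background from each band and calculate cytoplasmic / (nuclear + cytoplasmic) for each replicate. Then I'll compare that share between control and WTAP-depleted cultures, checking the cytoplasmic bands themselves and the whole-cell lanes to distinguish redistribution from altered abundance.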